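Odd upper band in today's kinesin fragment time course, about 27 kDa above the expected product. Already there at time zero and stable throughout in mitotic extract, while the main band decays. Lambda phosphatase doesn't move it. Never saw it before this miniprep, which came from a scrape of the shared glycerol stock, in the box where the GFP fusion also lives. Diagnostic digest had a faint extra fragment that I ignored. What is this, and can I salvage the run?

This is almost certainly the GFP fusion, carried along in a mixed miniprep. GFP adds about 27 kDa, and a second plasmid explains the extra digest fragment. The tag may be blocking degradation.

The run is probably salvageable. If the bands are well separated, quantify only the lower one, subtract local background and normalise to time zero. Repeat it before using the half-life in a figure, since the fusion could compete for the ligase.

- To confirm, digest the miniprep beside the GFP plasmid and see whether the extra fragment matches.
- To clean up, retransform diluted miniprep, pick single colonies, and check by digest and sequencing.
- If every colony is the fusion, return to an older, verified prep.

Make a fresh glycerol stock, and warn whoever shares the old one.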